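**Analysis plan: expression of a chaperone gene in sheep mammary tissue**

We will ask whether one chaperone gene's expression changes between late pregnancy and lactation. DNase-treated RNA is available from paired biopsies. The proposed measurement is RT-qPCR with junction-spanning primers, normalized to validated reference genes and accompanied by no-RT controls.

Before quantifying, we will search several sheep assemblies with the spliced mRNA for intronless retrocopies. If transcribed, these can inflate the signal with a product of identical size, despite junction-spanning primers and clean no-RT controls. We will align any copies with the parent, including untranslated regions, and place the primers' 3' ends on differences. We will then sequence several cloned products from each stage and accept the assay only if they map to the parent. Because retrocopy abundance cannot be predicted, a single band will not count as proof of specificity.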